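A dot appears on a photograph for one second, and you try to mark where it was. Your answer drifts toward certain regions. An analyst who allows exactly four attracting points will get four, even if there are more, with neighbouring regions merged and their positions displaced.

Now take a biochemist watching two nucleotides compete for KRas. The protein can add a slow phase of its own, probably by converting from a non-binding form. Leave that out, and the competitor should appear to bind faster than it does. Both analysts have settled something in advance, and their remaining estimates must accommodate it.

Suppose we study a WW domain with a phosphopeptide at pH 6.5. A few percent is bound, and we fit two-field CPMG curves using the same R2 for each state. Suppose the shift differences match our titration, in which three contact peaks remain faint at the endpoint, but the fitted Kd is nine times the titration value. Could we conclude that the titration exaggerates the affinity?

What did we settle in advance? We chose the bound relaxation rate, much as the psychologist chose four points. Any extra motion in the complex, like the protein's own slow phase, must then be charged to something else. In this fit it is known to lower the bound population, so we could be discarding the better Kd.

Even a short, loosely held peptide can move between bound conformations and raise R2 enough to inflate Kd about tenfold, while the shifts come out right. The evidence comes from one domain, so test it in ours. Allow for leftover free-bound broadening, then warm the nearly saturated sample: recovery of those peaks would support exchange. Fix the population from the titration Kd and total concentrations, and let bound R2 float. Agreement in Kd is now automatic. If our suspicion is right, the curves should fit at least as well, and large bound R2 values should land on those faint peaks.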